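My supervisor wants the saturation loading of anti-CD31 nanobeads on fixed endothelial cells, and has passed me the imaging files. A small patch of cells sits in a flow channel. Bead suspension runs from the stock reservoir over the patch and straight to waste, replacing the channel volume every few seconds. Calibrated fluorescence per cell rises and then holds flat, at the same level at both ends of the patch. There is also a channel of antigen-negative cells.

Could this plateau reflect the bead supply? That is a concern in a closed tube, where the few beads that bind well may be used up and loading resumes only with a fresh batch. Here, though, unused beads arrive continuously and leave after one pass, so the cells have been getting fresh ones all along. Separate reloading rounds would add nothing. I will subtract the negative channel, fit b(t) = A(1 − exp(−kt)), and report A as the saturation loading under these flow conditions.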